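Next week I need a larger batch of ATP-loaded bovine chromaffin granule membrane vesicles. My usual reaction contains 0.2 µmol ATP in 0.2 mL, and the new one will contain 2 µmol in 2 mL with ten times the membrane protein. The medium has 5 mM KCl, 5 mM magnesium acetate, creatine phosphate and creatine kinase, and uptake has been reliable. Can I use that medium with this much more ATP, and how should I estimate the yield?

Yes, keep the medium and scale up in proportion. Chloride needs retuning when the ATP concentration changes, because higher concentrations move the chloride optimum upward. Both of your reactions contain 1 µmol per mL, or 1 mM, so the vesicles will experience the same conditions and 5 mM chloride remains appropriate.

1. Multiply every component by ten, including the creatine phosphate and creatine kinase, so that regeneration keeps pace with the extra membranes.
2. Bring the medium to the assay temperature before starting, allowing longer for the larger volume.
3. Mix promptly and incubate for your usual time.
4. Run a small bafilomycin blank of otherwise identical composition.
5. Filter an aliquot of your normal size from each, so that filter loading and washing stay the same.

Subtract the blank and multiply the net ATP in the aliquot by the batch volume divided by the aliquot volume. Expect about the same uptake per milligram and about ten times the total, less whatever you lose when collecting the vesicles.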